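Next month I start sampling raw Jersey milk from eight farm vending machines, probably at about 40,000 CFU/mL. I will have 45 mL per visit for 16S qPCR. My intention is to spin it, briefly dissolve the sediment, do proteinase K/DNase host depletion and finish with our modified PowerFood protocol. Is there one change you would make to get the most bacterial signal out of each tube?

Yes, disperse the casein with EDTA while the milk is still whole. With your kind of milk and workflow, a large dose at that stage takes nearly two cycles off the 16S Ct relative to a short, low-dose treatment of the sediment. The pellet also comes down without visible clotting. The price is ten times more EDTA. From the first visit onward, stir 3.0 mL of 0.5 M EDTA (pH 8.0) and 2.0 mL TE into each 45 mL sample, then spin for 20 minutes at 13,000 × g and 4 °C.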